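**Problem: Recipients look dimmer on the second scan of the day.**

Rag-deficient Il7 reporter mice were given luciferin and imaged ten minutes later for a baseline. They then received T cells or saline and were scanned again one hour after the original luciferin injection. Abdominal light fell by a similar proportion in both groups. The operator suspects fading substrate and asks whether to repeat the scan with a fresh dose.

Repeat the scan with fresh luciferin once the earlier signal has cleared. Use the same dose per body weight, delay and exposure as at baseline, and compare background-subtracted light between groups as usual. Substrate clearance is the natural explanation for a decline shared with saline controls.

Dimming needs a different interpretation about eight to twelve weeks after transfer. By then, T cells may have consumed enough IL-7 to reverse the overgrowth of the epithelium producing it. Intestinal light can then fall while colonic Il7/β-actin rises. The ratio is largely blind to epithelial loss, because target and reference RNA leave together, and lower IL-7 receptor signaling apparently releases a brake on Il7 expression. Experience differs among laboratories, so verify this at your endpoint by collecting producer counts, light and RNA from the same colons.

These mice have carried T cells for less than an hour, which is far too short for that remodeling. Today's scan needs no cell counts or genetic controls, so correct the substrate timing and continue.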